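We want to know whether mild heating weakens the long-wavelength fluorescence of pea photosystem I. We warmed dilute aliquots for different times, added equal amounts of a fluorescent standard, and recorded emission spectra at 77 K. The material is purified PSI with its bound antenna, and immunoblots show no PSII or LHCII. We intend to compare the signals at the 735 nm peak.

Begin with what reaches the detector. Emission from the two photosystems adds:

F(λ) = FI(λ) + FII(λ).

The PSII share at maximum fluorescence is therefore γ = FII/Fm. Variable fluorescence also adds, so the measured Fv/Fm is a weighted mean:

R(λ) = γ·R690 + (1 − γ)·RI.

Here R690 represents pure PSII, and RI, which is much smaller, represents pure PSI. It follows that R is lowest where PSI emission is purest.

In a frozen leaf, PSII has a slowly declining tail that outlasts the PSI band, putting that minimum near 750 nm. One would detect there and estimate the remaining share by substituting γ = (a + bλ)/Fm(λ) and fitting R over 730–780 nm.

These aliquots, however, contain neither PSII nor its antenna. Thus FII = 0, γ = 0 and F = FI across the band. Moving to 750 nm would only lose signal, and there is no tail to fit.

Read the peak at 735 nm as intended. Subtract the buffer blank, divide by the standard's signal, and compare each heated aliquot with the unheated control.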